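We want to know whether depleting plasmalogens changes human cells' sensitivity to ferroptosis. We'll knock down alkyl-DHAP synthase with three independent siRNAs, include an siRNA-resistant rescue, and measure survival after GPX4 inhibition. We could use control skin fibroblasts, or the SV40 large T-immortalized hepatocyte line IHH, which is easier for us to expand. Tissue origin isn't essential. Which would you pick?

Off-target silencing is the obvious objection, and your independent siRNAs and rescue cover it. What they can't establish is that the target was doing its job beforehand. Removing a component from an already broken pathway changes little, however important that pathway normally is, and healthy growth won't reveal the break.

Alkyl-DHAP synthase works inside peroxisomes, which it enters using a PTS2 signal and the receptor PEX7. IHH cells have no detectable PEX7, so they start out deficient in plasmalogens, as well as in α-oxidation, although catalase import and β-oxidation appear normal. You could get excellent knockdown, see unchanged survival, and wrongly decide that plasmalogens don't matter. Only one stock has been characterized, but I would assume yours is the same.

Take the fibroblasts. Confirm PTS2 import with a thiolase stain alongside catalase. Then measure plasmalogens before and after knockdown, as C16:0 dimethylacetal relative to C16:0 methyl ester, so that you know the lipid has fallen before you test survival. If you later want a liver line, HepG2 can also be very low in plasmalogens, so assay your stock beside the fibroblasts before relying on it.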